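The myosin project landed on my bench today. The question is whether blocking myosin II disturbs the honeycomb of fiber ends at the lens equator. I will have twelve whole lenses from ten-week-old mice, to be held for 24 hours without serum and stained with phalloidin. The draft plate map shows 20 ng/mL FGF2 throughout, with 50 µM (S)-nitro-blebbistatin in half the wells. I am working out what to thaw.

Both concentrations need lowering. Whole lenses need only about 1 ng/mL FGF2. At 20, I would suppress normal protrusions and tighten the very honeycomb I am measuring. I will add 10 µL of 1 µg/mL stock per 10 mL for both groups. Nitro-blebbistatin drops to 40 µM, which works, whereas 50 makes fibers look abnormal.

Support for these numbers is mainly qualitative, so I will check vehicle lenses against freshly fixed ones for smooth hexagons at the fulcrum and lamellipodia behind them. If they disagree, I will pick the best match among 0, 0.5, 1 and 5 ng/mL.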